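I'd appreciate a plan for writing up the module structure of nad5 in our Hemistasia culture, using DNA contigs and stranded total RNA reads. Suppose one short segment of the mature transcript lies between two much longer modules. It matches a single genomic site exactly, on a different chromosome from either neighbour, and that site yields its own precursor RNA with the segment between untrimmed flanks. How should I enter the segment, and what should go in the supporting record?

Enter it as a separate module. A short segment is doubtful when it has no apparent genomic match and is called a module just to fill a gap. Some segments of that kind in Hemistasia phaeocysticola cox1 fit a neighbour's flank once A-to-I and C-to-U editing is allowed. Yours has a unique locus and its own precursor, so its source is known and the usual annotation applies.

1. Align the mature transcript to the three loci with your normal aligner. Write down the chromosome, strand and coordinates of the segment and of each neighbour.

2. Set the segment's boundaries where the mature RNA switches from one locus to the next. If a base at a junction could come from either locus, note the ambiguity and count it once.

3. Record any non-encoded run of Ts at a junction as uridines appended to the upstream module. Keep these out of the genomic coordinates, because they are added to the RNA.

4. Save the reads that cross the two mature junctions. They document the segment's position in nad5 and the order of the three pieces.

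5. Save the precursor reads separately, aligned so that the segment and its own flanks are visible. They show that this locus is transcribed.

6. Keep the search result showing the single match, together with the search settings and assembly version, so that a reader can repeat it.

7. Number the modules in transcript order, then join their sequences with any recorded RNA additions or changes. Compare the result with the mature cDNA to catch coordinate slips.

In the write-up, give the segment's length and cite the unique match and the precursor as the evidence. Then deposit the gene model with the segment as a module in its own right.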